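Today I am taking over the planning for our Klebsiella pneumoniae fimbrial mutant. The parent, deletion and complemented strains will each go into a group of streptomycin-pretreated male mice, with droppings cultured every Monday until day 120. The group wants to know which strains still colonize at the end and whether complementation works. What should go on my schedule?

Blank Monday plates won't settle this. Derivatives of one K. pneumoniae strain can remain in such mice two to three months after vanishing from droppings. A vanished complemented mutant can resemble the parent internally, at some 10 to 100 times the nominal fecal detection limit. So no mouse leaves early for testing negative. On day 120 I'll collect proximal intestine, ileum, cecum and colon contents separately, dilute them and plate on our usual selective agar. I'll write up shedding time separately, and base colonization and rescue on each site's counts, limits and share of positive mice.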